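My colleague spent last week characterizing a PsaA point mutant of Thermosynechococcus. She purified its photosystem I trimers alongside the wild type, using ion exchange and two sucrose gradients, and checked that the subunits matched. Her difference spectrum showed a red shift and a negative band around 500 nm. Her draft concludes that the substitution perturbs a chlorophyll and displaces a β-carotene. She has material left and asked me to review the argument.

The carotene claim is premature. Loosely attached carotenoid can accompany trimers through all those steps, and a little more in the wild type would produce her negative band. Matching subunits say nothing about this. HPLC of the present samples would count loose and integral pigment together, while new preparations might reproduce the same imbalance.

I would ask her to mix each leftover sample with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Both should go onto fresh 10–30% sucrose gradients in that buffer for 12 hours at 240,000 × g in a swinging-bucket rotor. She should measure the recovered trimers as before, divide each baseline-corrected spectrum by its 550–750 nm area, and multiply by its chlorophyll count.

The deciding figure is an overlay of mutant minus wild type before and after that run. If the negative band goes and the red shift remains unchanged, she should drop the carotene claim. Partial loss calls for another gradient. If the band holds steady and exceeds wild-type variability, pigment analysis of the cleaner material becomes worthwhile.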